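A mammary biologist would naturally assume that a well without a visible organoid held no progenitor. Yet such wells can yield colonies on replating, because some progenitors make clones too small to notice. More generally, a criterion modelled on conspicuous examples turns less typical positives into apparent negatives, and only examining the rejects exposes the error.

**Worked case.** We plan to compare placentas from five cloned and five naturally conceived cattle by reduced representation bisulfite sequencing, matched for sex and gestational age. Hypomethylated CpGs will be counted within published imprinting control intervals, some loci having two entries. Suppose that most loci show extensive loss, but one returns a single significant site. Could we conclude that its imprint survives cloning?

This count also omits whatever fails a preset criterion, real or not. Interval overlap corresponds to visibility, and neighbouring CpGs to the empty-looking wells. If the loss lies there, a damaged imprint will be called resistant. Unlike the wells, these rejects need no second experiment, since any reads are already on disk.

Retention would not be established. Mouse catalogue intervals can fragment or truncate an imprinted region and miss almost its entire signal, which is reason to check the cattle coordinates. Display every covered CpG within, between and 1–2 kb around the entries. Merge or extend where adjoining sites are about half methylated in controls and consistently depleted in clones. Then average all adequately covered CpGs, significant or not, under both sets of boundaries, and claim retention only if the clones also stay near 50%.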